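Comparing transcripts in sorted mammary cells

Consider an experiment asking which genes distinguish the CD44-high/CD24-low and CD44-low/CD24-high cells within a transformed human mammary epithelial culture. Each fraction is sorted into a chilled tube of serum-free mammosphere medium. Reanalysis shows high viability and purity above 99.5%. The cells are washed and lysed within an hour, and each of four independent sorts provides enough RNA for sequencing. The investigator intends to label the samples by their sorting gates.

A sorting gate describes a sample only as long as its composition stays unchanged. That becomes a concern when fractions are expanded on adherent plastic in mammosphere medium. Over about two weeks, stem-like cells can generate epithelial CD44-low/CD24-high descendants, and the sorted non-stem population can die out. Experiments needing expansion are better served by attached culture in supplemented medium containing 10% serum, which can preserve both phenotypes for roughly a month. Laboratories disagree on how widely this holds, so anyone expanding cells should first check viability, markers and morphology over 14 days in each candidate medium.

Here, the cells are lysed within an hour. The medium serves only as a cold collection fluid, and the cells have no opportunity to attach or multiply. The gate labels are therefore valid, and the ordinary analysis applies.

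Check RNA integrity, prepare libraries from both fractions together, and test for differential expression with samples paired by sort. Control the false discovery rate and report post-sort purity as the composition of each sample.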